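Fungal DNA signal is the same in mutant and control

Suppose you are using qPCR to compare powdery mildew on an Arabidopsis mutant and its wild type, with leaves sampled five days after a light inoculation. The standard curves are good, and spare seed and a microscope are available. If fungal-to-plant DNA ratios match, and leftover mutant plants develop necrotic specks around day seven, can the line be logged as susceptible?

Repeat the infection at high density and count conidiophores on day seven first. A day-five extract cannot register anything that happens later. In edr2-6, another mutant with delayed lesions, sparse Golovinomyces cichoracearum infections look normal through day five, but conidiophores per leaf area are down about fivefold a week after heavy inoculation.

Borrow the edr2-6 conditions as a trial, since their benefit is unconfirmed for your line. Expose three-week-old mutant and control plants together to about 100 conidia/mm², verified with agar-coated coverslips. After a week, stain at least ten leaves of each with trypan blue. Overlap prevents colony scoring, so determine mature conidiophores per mm² from five random 0.16 mm² fields per leaf, retaining necrotic and uncolonized ones.

To check the benefit, inoculate plants from that batch with the same spores at about 1 conidium/mm², and count conidiophores per colony on day five. Should the mutant-to-wild-type ratio be clearly lower in the heavy, late test, log the line as showing resistance under those conditions.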